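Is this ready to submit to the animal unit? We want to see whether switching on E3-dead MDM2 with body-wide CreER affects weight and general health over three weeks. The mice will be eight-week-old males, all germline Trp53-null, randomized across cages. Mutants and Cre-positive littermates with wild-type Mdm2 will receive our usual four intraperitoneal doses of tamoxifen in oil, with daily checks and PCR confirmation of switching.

With any inducible allele, I ask whether it makes the animal more vulnerable to the act of inducing it. If so, the procedure can harm mutants selectively, and equal treatment of controls gives false reassurance. E3-dead MDM2 ordinarily raises that problem: intraperitoneal dosing can cause severe gut injury that subcutaneous dosing avoids, probably because the injection stresses tissue in which p53 is building up.

That explanation requires p53, however, and neither of your groups can make any. Disabling the ligase cannot prime a protein that is absent, so this gives you no reason to change route or add a second one. Your littermates share the background, Cre and treatment, which makes them the right comparison. Submit it with the intraperitoneal schedule as written.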